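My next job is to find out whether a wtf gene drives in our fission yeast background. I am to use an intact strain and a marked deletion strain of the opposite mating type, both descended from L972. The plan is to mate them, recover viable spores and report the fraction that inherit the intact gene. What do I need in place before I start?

Ordinarily I would trust the pedigree, cross the strains and read 50% as no drive, but shared ancestry doesn't guarantee identical wtf genes. Some L972-derived stocks carry wtf18-2, a spontaneous antidote-only allele. With it in both parents, wtf13 reaches only about half of viable spores instead of nearly nine tenths. I could write off a strong driver.

So I need sequence from the very two stocks I will mate. I'll rank the antidote-only paralogs by protein similarity to my gene's poison, amplify the closest ones and the target locus with unique flanking primers, and Sanger-sequence the whole genes. Aligning them to the reference and the driver, I'll look at the last exon for driver-like tracts, repeat counts and C-terminal residues.

If everything matches the reference, I can mate them, remembering that 50% still wouldn't prove inactivity. If wtf18-2 appears, I'll delete it from each parent that has it, which restores drive for wtf13. Whether such alleles affect other natural drivers is unsettled, but I'll start the same way and remove any suspected suppressor from both parents before judging my gene.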